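No yeast growth, no interaction: that is the hasty reading of a two-hybrid test, in which binding between two proteins lets cells grow. But deleting a protein's membrane anchor to suit the test can erase real binding, possibly because the anchor supplies a contact or aligns the partners. A convenient deletion can change the behaviour being measured.

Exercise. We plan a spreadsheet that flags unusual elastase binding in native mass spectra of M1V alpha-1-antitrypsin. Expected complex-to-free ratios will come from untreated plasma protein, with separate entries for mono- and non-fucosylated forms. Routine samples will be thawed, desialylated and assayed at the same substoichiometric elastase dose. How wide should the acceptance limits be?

Solution. The references describe a complete molecule and the samples a shortened one, which may lack contacts that the original enjoyed. Sialic acid corresponds to the anchor, and the fucose advantage to the vanished interaction. The spreadsheet will overpredict the fucosylated form's relative binding and flag sound samples. Wider limits would merely hide the bias.

Although core fucose stays on desialylated M1V, it stops favouring complexes, probably because it acts through the glycan's terminal sugars. Build new references from at least three independent experiments on completely digested protein. Give matching mono- and non-fucosylated forms one expected ratio, and derive limits from its scatter. Keep separate entries for sialylated M1V. Before extending the sheet, test each protein and variant both ways, since desialylated alpha-1-antichymotrypsin retains its fucose effect and still needs separate references.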